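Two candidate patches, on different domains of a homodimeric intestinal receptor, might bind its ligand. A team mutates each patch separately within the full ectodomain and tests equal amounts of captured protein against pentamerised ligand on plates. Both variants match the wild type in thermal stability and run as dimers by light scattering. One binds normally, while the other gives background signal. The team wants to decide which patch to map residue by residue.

Plate signal requires a binding surface, correct assembly and retention through washing. Cutting a homodimer into domains can alter assembly while leaving the surface present. A blank is then ambiguous, which justifies testing every isolated domain by surface plasmon resonance.

Here, both variants remain complete, stable dimers, and loading and washing are matched. With those factors held constant, the altered surface is the likeliest cause of the lost signal. The ordinary reading therefore follows: choose the patch whose mutation reduced binding, substitute its residues individually, and compare them with wild type on plates.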